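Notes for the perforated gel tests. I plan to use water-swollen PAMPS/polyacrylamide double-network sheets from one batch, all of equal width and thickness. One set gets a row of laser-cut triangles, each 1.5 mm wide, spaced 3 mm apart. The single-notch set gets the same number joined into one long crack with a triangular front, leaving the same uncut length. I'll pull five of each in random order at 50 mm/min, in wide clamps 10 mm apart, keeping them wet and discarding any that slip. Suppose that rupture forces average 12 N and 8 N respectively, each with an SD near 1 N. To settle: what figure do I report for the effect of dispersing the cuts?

Let's check what we are dividing by. Both sets have the same thickness and uncut length, so the same amount of gel carries the load and the forces compare directly.

Could the triangular front make our single notch an unfair baseline? It may concentrate stress differently from a razor slit, but the dispersed cuts also have laser-cut triangular corners, so this choice keeps the tips comparable. These gels also blunt and form a damage zone before tearing, which reduces sensitivity to the initial tip shape. To explain the whole gap, shape alone would have to cost the notched set a third of its strength while sparing similar corners in the other set. That is unlikely. The greater stress concentration from one long crack is part of the effect we want to measure.

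The difference is 4 N, with a standard error of about 0.63 N, giving a 95% interval of roughly 2.5 to 5.5 N.

We should report a 50% increase in rupture force, or 1.5-fold (12 versus 8 N, five each), with a 95% interval on the ratio of roughly 1.3 to 1.75. We should describe it as a force gain over the matched single notch in this geometry, since it does not measure intrinsic fracture energy.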